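Put two related genes in the same vector, and you'd assume that the one yielding less protein is naturally the poorer performer. But change vectors and the gap can disappear, perhaps because the RNA leader supplied by the first one disagreed with that gene. An apparently neutral choice can take sides when candidates have different needs.

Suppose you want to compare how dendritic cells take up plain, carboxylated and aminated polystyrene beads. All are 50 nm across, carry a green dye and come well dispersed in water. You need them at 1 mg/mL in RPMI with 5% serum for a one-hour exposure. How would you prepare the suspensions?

You'll want one mixing procedure for all three, probably sonication. That procedure is your vector. If it serves one bead badly, you'll attribute to its surface an uptake difference that you created.

The analogy can't tell you the next part. Sonication that works for plain and carboxylated beads can itself clump aminated ones in this medium, and we don't know why. Just vortex them and they're mostly single to begin with, even though their zeta potential has nearly vanished.

So don't blame serum until you've seen an unsonicated sample. Try both treatments on each bead, and read them promptly by light scattering with a medium blank. Keep the gentlest that gives one main peak near the bead size and a polydispersity index around 0.2 or less. For aminated beads, start with vortexing, right before dosing.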